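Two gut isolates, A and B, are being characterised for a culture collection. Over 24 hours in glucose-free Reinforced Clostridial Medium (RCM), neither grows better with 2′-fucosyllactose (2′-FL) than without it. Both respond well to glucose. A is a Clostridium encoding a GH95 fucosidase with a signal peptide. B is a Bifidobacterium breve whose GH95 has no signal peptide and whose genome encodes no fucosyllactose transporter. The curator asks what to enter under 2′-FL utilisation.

**Which result deserves more doubt, and why?**

The result for A does. A secreted fucosidase should reach the sugar, which throws suspicion on the medium. Clostridia that look inactive in RCM can consume 2′-FL in yeast-Casitone medium, and glucose controls miss this because glucose needs no fucosidase. B has no evident way to bring enzyme and sugar together, so its flat curve is expected.

**Which experiment would resolve the doubt?**

Grow A for 48 hours with 1% 2′-FL in both RCM and yeast-Casitone medium, which is YCFA without fatty acids. Give each medium no-sugar, glucose and uninoculated controls, and include a known user. Run supernatants on thin-layer plates beside 2′-FL, lactose and fucose, and compare acetate and butyrate with the no-sugar cultures. The medium effect rests on one species, so A could still prove negative.

**What should the curator enter?**

Both entries remain "undetermined" for now, although B gives no reason to hunt through media. Substrate loss with added growth or acid earns "user", with the medium and extent stated. Intact sugar across media, while the known user consumes it, earns "use not detected".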